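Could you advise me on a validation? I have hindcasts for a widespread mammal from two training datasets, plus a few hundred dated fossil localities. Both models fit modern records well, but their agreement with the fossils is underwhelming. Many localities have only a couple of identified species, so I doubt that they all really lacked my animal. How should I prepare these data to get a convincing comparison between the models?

Repeat the comparison across several minimum-richness cutoffs, and look for a stable ranking without counting on better discrimination. Modest fossil scores are unsurprising, and filtering may reduce them. Well-stocked localities can sit mostly in predicted-suitable areas even when your animal is missing. Discarding the others then costs you true negatives, so specificity, AUC and the true skill statistic (TSS) can sink as sensitivity and precision climb.

First, lock the thresholds using modern data, make sure no test fossils informed training, and enter each record in every time slice its dating allows.

Then calculate the proportion predicted suitable for rich absences, poor absences, rich presences and poor presences. An excess at rich absences signals falling specificity, and an excess at rich presences signals rising sensitivity. This check matters because the pattern has not been widely tested.

Starting with all localities, increase the minimum by one species until you reach five to ten or either class gets sparse. Tabulate counts and prevalence. Compare models within each step, chiefly on sensitivity, F2 and Sørensen, as your absences stay doubtful. Finally, screen your preferred model for overprediction using modern fit, fossil TSS and AUC, and an always-present prediction.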